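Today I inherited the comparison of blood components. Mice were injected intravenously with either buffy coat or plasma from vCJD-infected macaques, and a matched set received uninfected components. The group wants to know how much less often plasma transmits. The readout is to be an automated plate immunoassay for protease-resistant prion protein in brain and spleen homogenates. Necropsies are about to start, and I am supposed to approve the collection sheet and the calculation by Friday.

A quick answer from the plate reader could make plasma look safer than it is. Plasma yields relatively more atypical disease than buffy coat, so the missed cases would not cancel between groups. Some mice have abnormal prion protein (PrP) only in cord sections, and others have transmissible disease without any that we can detect. Swapping a blot for a plate still leaves me testing the same two organs for the same marker.

The essential change to the sheet is to take the entire cord, with dorsal roots, from all mice. That includes controls and sprightly old survivors. Silent cord deposits are known only after primate blood, but that is what ours received.

I will have limbs and tails checked for weakness first. At dissection, cervical, thoracic and lumbar lengths go into fixative, because lesions may skip levels, and the small gaps go into the freezer. Spleen and brain, with brainstem attached, get split equally between the two.

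Alongside the plates, I want proteinase K westerns of brain and spleen. Every fixed tissue gets SAF-32 immunostaining, after I have tried the pretreatment on known positive and elderly negative cord. Coded haematoxylin and eosin slides get spongiosis and neuronal vacuole scores for each brain area and cord level, with our old controls defining normal.

Resistant PrP or specific staining anywhere will mean infected, and I will flag the cord-only and symptomless mice. Unexplained neurological signs or excess lesions without PrP will mean suspected. Those need other diagnoses excluded and perhaps bioassay, since a negative RT-QuIC settles nothing. Only mice free of signs, lesions and abnormal PrP earn "no infection detected", and even they are indeterminate if cord sections are missing.

Finally, I will compute the plasma attack rate divided by the buffy coat rate, with confidence limits, for blot positives, all infected mice, and infected plus suspected mice. If the ratio climbs, plasma's apparent advantage probably owes something to missed disease.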